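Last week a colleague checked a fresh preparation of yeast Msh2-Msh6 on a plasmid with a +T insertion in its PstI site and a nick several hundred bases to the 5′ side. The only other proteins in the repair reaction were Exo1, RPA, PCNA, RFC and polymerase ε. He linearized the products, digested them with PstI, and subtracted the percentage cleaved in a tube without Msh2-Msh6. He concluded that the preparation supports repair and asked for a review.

His analysis is appropriate. PstI cleavage of a +T substrate becomes misleading when an endonuclease such as Mlh1-Pms1 nicks the insertion-bearing strand within about five nucleotides of the mispair. PstI can nick the opposite strand, and the unrepaired molecule then falls into fragments of the repaired size.

His mixture contains no Mlh1-Pms1, and the starting nick lies hundreds of bases away. Nothing provides the nearby second break. An unrepaired molecule nicked by PstI alone still runs as full-length linear DNA on a native gel, so he needs no extra polymerase-free correction for this effect.

His choice of background also holds. Leaving out Msh2-Msh6 can inflate background when polymerase δ is freed to displace strands, but he used polymerase ε, which does not displace them. His control reasonably estimates restoration following nonspecific Exo1 excision.

He should keep calculating 100 × fragments / (fragments + full-length linear DNA) for each tube, list both values, and report the difference as Msh2-Msh6-dependent repair. The preparation can go into use.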